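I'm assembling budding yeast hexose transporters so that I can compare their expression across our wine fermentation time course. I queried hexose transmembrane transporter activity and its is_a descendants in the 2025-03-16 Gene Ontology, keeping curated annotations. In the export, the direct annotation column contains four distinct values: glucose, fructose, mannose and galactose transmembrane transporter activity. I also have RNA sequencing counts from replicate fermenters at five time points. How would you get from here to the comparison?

A class drawn from the Gene Ontology depends on two kinds of link, those from proteins to terms and those between terms, and evidence codes support only the first. Trouble arises when a wrongly attached descendant contributes proteins that do something else. In your release, for instance, glutamate-gated ion channels (GO:0004970) fall under amino acid transporters (GO:0015171), and that branch has to be removed when building that class.

Your genes, however, all enter through four terms, each of which describes moving a hexose across a membrane. No ill-fitting term contributes anything, so there is nothing to prune. Use the query as it stands.

1. Do the usual cleanup of the export. Discard any rows with a NOT qualifier, then collapse the rest to one row per gene, since many of these carriers accept several sugars.
2. Save the list with its supporting terms, evidence codes and release date, so that others can reproduce it.
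3. Join it to your count table by systematic gene name, and resolve any identifiers that fail to match.
4. Check how your pipeline handled reads that map to several genes. Close paralogs such as HXT6 and HXT7 are hard to distinguish and may be best reported together.
5. Filter out genes with too few reads and normalize using the whole transcriptome. Normalizing on transporters alone could hide a change that they share.
6. Fit your usual count model with time as a factor, including fermenter if the same vessels were sampled repeatedly. Correct for multiple testing, then extract the results for your list.
7. Plot each transporter across the five time points, showing the replicates. Individual curves matter because one carrier can rise while another falls as sugar is consumed.

You need to revisit the term list only if a new release or a broader query brings in additional contributing terms.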